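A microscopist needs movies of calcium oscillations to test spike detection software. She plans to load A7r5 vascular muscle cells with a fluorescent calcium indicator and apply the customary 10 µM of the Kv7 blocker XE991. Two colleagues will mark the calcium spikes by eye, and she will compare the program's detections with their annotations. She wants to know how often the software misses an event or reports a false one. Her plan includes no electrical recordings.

Question 1. When would relying on the customary dose be risky?

It would be risky if her conclusion required the channels to be fully blocked. An example is adding retigabine and attributing any surviving effect to another target. Cloned Kv7.3/Kv7.5 loses only about half its current in 10 µM XE991, and 10 µM retigabine more than makes up the loss through the same channels. Outcomes are not the same in every laboratory, so anyone making that argument should first measure current in their own cells in vehicle, at steady block, and with both drugs.

Question 2. Does the microscopist need those measurements?

She does not. XE991 at this dose evokes calcium oscillations in A7r5 cells, and producing oscillations is its only job here. She adds no opener and makes no claim about which channels remain active. Her reference is the set of events marked by her colleagues, which is equally valid whether the drug blocks half the current or nearly all of it. Patch recordings would not alter either error rate.

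Question 3. How should she carry out the test?

She should record a short baseline, add XE991, and check in the first dish that her own cultures oscillate. She should then collect movies from several dishes, sampling fast enough to capture each spike in several frames. Her colleagues should annotate them without seeing the program's output and resolve any disagreements. After fixing the software settings and a timing tolerance on separate movies, she should match detections to annotations one to one. The missed fraction is unmatched annotations divided by all annotations, and the false detection fraction is unmatched detections divided by all detections. She should go ahead with 10 µM XE991 and spend her time on careful annotation.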